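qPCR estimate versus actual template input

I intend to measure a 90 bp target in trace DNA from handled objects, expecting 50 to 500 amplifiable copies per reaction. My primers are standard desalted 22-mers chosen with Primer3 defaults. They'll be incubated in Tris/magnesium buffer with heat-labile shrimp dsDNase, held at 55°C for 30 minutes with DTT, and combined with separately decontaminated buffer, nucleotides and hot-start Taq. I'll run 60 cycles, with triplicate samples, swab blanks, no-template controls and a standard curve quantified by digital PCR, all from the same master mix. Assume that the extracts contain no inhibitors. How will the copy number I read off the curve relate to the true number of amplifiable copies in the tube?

A standard curve converts Cq to copy number by comparing a sample with known inputs amplified under the same conditions. It gives the right answer when the standards are correctly quantified and their target amplifies with the same efficiency as the sample's. Digital PCR supplies a count of amplifiable molecules, which is the quantity you want, and your extracts contain no inhibitors to make them behave differently.

Shrimp dsDNase strongly prefers duplex DNA, so it removes contaminating templates while largely sparing single-stranded primers. Could it cut the primers where they fold back or pair with each other? That would require reasonably stable duplex stretches, and 22-mers that pass Primer3's default screens generally form only short, transient ones. Primers are also present in vast excess over template. Even if a small fraction were lost, standards and samples draw on the same master mix, so any change in efficiency would be built into the curve. The damage would have to be severe enough to make low-copy reactions fail, which is not a realistic expectation with these primers at 50 copies or more. The 55°C incubation with DTT then irreversibly inactivates the enzyme before it meets your template.

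What remains is ordinary scatter. Random sampling varies the input per well by about 14% at 50 copies and 4.5% at 500, and pipetting and Cq variation add a little. Running 60 cycles does not affect the estimate, because these samples should cross threshold at roughly cycles 28 to 35.

The number you read off the curve should therefore match the true number of amplifiable copies, essentially one to one, with no systematic underestimate from the primer treatment. As a rough guide, expect triplicate means within 20 to 30% of the truth, with better precision towards 500 copies.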